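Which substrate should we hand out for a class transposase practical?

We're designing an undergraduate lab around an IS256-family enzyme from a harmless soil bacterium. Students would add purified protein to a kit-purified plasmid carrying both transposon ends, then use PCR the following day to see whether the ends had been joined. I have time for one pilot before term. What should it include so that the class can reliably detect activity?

Best answer: Include linearized donor beside the uncut plasmid. Kit preps are mainly supercoiled, which could leave your class with blank lanes despite active protein. That happens with ISCth4, a family member whose end joining is detectable on linear donor but not on the same DNA supercoiled. The reason isn't settled, and your enzyme may differ. Cut once, sparing the ends, flanks and PCR region, then react equal amounts with inactive-enzyme controls. Sequence the expected band to exclude background. Hand out uncut plasmid if it gives enough verified junction, and cut plasmid if only that does.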